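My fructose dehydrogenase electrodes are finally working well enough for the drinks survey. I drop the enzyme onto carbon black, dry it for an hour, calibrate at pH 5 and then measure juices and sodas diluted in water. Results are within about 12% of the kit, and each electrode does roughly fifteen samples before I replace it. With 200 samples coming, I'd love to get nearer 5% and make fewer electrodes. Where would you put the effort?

Put the effort into diluting samples in your pH 5 calibration buffer. Drinks diluted in water often stay near pH 3, which changes the enzyme's response and probably shortens its life. Try at least tenfold dilution in 0.1 M acetate, degas the sodas, and check the pH of your sourest sample. Judge the improvement on fresh electrodes, since adsorbed enzyme may not recover from acid, even at a pH it tolerates in solution.

Then run a fructose standard every five samples to correct for drift. Compare ten drinks with the kit before starting the survey. If juices still read high, subtract the signal from an enzyme-free electrode, since ascorbate oxidises on carbon. If spike recovery is poor, dilute further or use standard addition.

Should electrodes still fade after fifteen samples, add a dialysis membrane to limit fouling and enzyme loss, at the cost of a slower response.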